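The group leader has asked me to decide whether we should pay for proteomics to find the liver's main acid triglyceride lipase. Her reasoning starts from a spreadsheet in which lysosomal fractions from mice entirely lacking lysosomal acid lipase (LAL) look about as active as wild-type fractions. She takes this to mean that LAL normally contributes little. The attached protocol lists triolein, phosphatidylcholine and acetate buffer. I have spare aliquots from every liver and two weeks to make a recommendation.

The spending decision rests on whether this assay gave LAL a fair chance, and I doubt it did. Phosphatidylcholine (PC) supplies no net negative charge, which LAL needs for full activity and the other acid lipases can do without. Knockouts can then match controls even when LAL matters greatly. I need a different emulsion before I can advise her.

1. I'll make one substrate from 300 µM triolein, 45 µM PC/phosphatidylinositol at 3:1 molar, and 17 µM bis(monoacylglycero)phosphate. The reference gets the same triolein with just 45 µM PC.
2. Both dried films will be sonicated into 100 mM sodium acetate, pH 4.5, followed by 5% fatty-acid-free albumin.
3. For each liver and substrate, I'll set up vehicle, the LAL blocker Lalistat 2 (20 µM), and the general lipase blocker orlistat (20 µM). Equal volumes of substrate and sample, with 50 µg protein, get one hour at 37 °C. Triton X-100 must be uniform because it reduces rates.
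4. From fatty acid release, I'll tabulate vehicle minus Lalistat as LAL and the uninhibited remainder as other enzymes, both in absolute units.
5. I'll look for a wider genotype gap with charged lipids, almost no Lalistat response in knockouts, and strong orlistat inhibition throughout. I'll also blot for lysosomal enrichment, since fat-filled livers separate poorly.
6. Any confirmation will need roughly 16(SD/Δ)² + 1 animals per genotype for 80% power, using the charged substrate's standard deviation and genotype difference.

If Lalistat removes most wild-type activity, I'll advise against assuming that another enzyme normally dominates. The knockout signal could reflect compensation or different fraction contents. A substantial resistant, orlistat-sensitive rate could still justify searching for additional lipases, and PC alone would suit that search.

Evidence for how fully PC hides the deficiency is narrow, so our own aliquots must settle it. I won't extend the conclusion to cholesteryl esters, where LAL is limiting.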